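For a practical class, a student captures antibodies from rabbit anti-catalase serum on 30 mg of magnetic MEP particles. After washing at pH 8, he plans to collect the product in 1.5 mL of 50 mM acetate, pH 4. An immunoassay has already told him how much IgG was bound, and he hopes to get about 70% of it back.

**Is his target realistic?**

Probably not with that buffer. At 20 mg/mL of particles, expect under a fifth back, with little gain from further acidification.

**What should he change?**

He should mix for ten minutes in 0.5 M acetate, pH 4, trading some purity for roughly three-quarters release. He should keep the full 1.5 mL, since denser suspensions release less.

**How can he be sure?**

Findings differ among labs, so he should test 0.05–1 M on aliquots at 20 mg/mL, assay IgG and albumin, and take the weakest adequate buffer.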